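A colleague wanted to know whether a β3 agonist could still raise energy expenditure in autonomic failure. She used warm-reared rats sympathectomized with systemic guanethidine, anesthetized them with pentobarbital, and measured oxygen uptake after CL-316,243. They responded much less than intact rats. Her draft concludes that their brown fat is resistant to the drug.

Oxygen uptake rises only when fat demands more and the heart and lungs supply it. Pentobarbital depresses that supply, and sympathectomized animals probably cannot compensate, so responsive fat can appear resistant. She should repeat the measurement awake at thermoneutrality: acclimate about 90 minutes, inject saline to assess handling, wait for settling, then give CL and compare sustained increases over baseline. The concern rests on limited mouse evidence, so she should also measure CL-stimulated respiration in freshly digested brown fat. A normal response there would argue against drug resistance in the tissue.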